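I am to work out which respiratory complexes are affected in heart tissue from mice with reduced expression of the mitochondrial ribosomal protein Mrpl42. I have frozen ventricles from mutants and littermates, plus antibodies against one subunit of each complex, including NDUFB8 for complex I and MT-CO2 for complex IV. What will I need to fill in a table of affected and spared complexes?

I should measure complex IV enzyme activity and blot nuclear-encoded COX4 alongside my panel. In human skin fibroblasts with partial MRPL42 loss, MT-CO2 looks normal although COX4 and activity are low. With NDUFB8 also down, a panel like mine makes a combined deficiency resemble a complex I defect alone. That pattern isn't established for mouse heart, nor is COX4 known to be the better marker there, so the enzyme assay matters most. I'll reserve tissue from each ventricle and fill in the complex IV column once I have activities.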